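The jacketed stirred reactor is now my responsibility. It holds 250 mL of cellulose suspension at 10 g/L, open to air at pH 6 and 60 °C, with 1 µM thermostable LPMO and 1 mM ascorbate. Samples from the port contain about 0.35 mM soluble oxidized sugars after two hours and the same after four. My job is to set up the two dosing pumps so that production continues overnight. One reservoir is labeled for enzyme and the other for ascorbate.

Having two pumps does not mean I should run both. It is easy to believe that hot, aerated liquid has no reducing power left after four hours, but the LPMO can give out sooner. In that case, fresh enzyme can work on what is already in the vessel. Another charge of ascorbate could even cost me product, probably by generating enough hydrogen peroxide to damage the incoming enzyme.

First, I check the plateau. Two matching samples taken two hours apart are enough.

Second, I divide product by starting ascorbate: 0.35 mM / 1 mM = 0.35. A cleavage uses about one ascorbate, so a value near one would suggest exhaustion. Mine leaves room for a reserve. It does not prove there is one, because side reactions consume ascorbate and filtered samples miss oxidized sites on the solid. An enzyme with a cellulose-binding module may release nearly all its products at this loading, while others leave much more behind.

Third, I will draw five equal portions at hour four with the stirrer running. They will receive the following additions.

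- The first gets nothing.
- The second gets 1 µM copper-loaded enzyme, freed of excess copper.
- The third gets 1 mM ascorbate.
- The fourth gets both enzyme and ascorbate at those doses.
- The fifth gets 10 g/L cellulose and 1 mM ascorbate.

Fourth, I will keep them mixed and aerated at 60 °C for about 20 hours, filter them, digest the soluble products with endoglucanase, and quantify oxidized dimers and trimers by chromatography. Each gain is the measured concentration times the dilution factor, minus the control.

If the second portion gains while the third and fifth stay flat, the stall is due to inactivation. I will then run only the enzyme pump, unless the fourth portion beats the second.

Evidence at 60 °C is thin, and the vessel aerates differently from small portions, so I will verify the restart in the reactor. Every further dose needs a new test, because the reserve is finite.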